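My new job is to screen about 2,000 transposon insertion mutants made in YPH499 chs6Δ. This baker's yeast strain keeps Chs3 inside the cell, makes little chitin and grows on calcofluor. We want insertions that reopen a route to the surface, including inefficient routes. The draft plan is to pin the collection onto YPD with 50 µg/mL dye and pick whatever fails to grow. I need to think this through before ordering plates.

The inefficient routes are my problem. In this very strain, apl6Δ partly restores chitin yet can look fully resistant on the proposed plate, so I could discard the mutants we want. More dye is no safe fix. The evidence is limited, but apl1Δ can be inhibited on YPD at 100 µg/mL without having extra chitin.

What I need most is synthetic complete (SC) medium with 50 µg/mL beside the YPD. It can reveal the weak suppression, though I should expect reduced growth and not an empty spot. Cells might make more chitin on SC, or the buffered plates might just be harsher. I cannot assume either explanation.

First I will pour the SC, adding 100 mL of 0.7 M KH2PO4, pH 7.0, per final litre so the dye stays in solution.

Next comes a pilot, since our recipes could change what works. Wild type, chs6Δ and chs6Δ apl6Δ will go on YPD, buffered YPD and buffered SC at 0, 50 and 100 µg/mL. I want the lowest dose that tells the double mutant from its parent. If YPD manages that, I can keep it. If only SC does, I will screen on SC and repeat anything already called negative. Each mutant also gets a dye-free plate.

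Then I need actual chitin values for doubtful and important candidates. From saturated YPD cultures, I will heat 35–50 mg of cells in 500 µL of 6% KOH for 90 minutes at 95°C. The washed pellet goes into 100 µL of McIlvaine's buffer, pH 6.0, with 8 µL of 7 mg/mL chitinase for 18 hours at 37°C. I will measure the freed N-acetylglucosamine with dimethylaminobenzaldehyde at 570 nm, scale it to wild type and compare it with chs6Δ. That will not tell me where Chs3 is.

I will order only the pilot plates today and let the controls decide the large order.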